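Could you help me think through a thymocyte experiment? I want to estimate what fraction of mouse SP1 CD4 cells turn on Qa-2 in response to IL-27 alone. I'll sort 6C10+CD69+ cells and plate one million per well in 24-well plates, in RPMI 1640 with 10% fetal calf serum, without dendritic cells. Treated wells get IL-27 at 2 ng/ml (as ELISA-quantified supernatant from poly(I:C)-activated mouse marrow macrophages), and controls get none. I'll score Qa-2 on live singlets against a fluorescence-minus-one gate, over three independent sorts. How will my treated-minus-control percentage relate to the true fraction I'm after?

I'll start with how much IL-27 the cells see. At roughly 50–60 kDa, 2 ng/ml is about 35 pM, or 20,000 molecules per cell in a 1 ml well. Against perhaps hundreds to a few thousand receptors per cell, I wouldn't expect rapid exhaustion, although the dose may be below saturation.

But what arrives with it? Macrophages given poly(I:C) secrete abundant type I interferon, along with TNF and IL-6, and leftover poly(I:C) comes along too. If the supernatant holds roughly 5–20 ng/ml IL-27, it will make up 10–40% of the well. With interferon at roughly hundreds to thousands of units per ml in that stock, the thymocytes get tens to a thousand or so, while class I induction begins at around a few to tens. Qa-2 is an interferon-inducible class Ib molecule, so interferon alone could drive a near-maximal response. The untreated wells lack all of this, so subtraction credits it to IL-27, and the fluorescence-minus-one gate cannot help because the staining is real.

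I also wonder what the ELISA counts. If it detects p28, free subunit could make the true heterodimer dose lower than 2 ng/ml. That would weaken the IL-27 contribution, but I doubt it would offset so much interferon.

So I expect treated minus control to overestimate the fraction responding to IL-27 alone, possibly by most of the signal, with no fixed correction available. I'd use purified, low-endotoxin recombinant mouse IL-27 heterodimer at 2 ng/ml against matched carrier, recording live counts as well. If the supernatant must stay, I'd compare it with IL-27-depleted and mock-depleted portions, with and without IFNAR1 blockade. That would measure what IL-27 contributes within the mixture, but the number you want needs the purified cytokine.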